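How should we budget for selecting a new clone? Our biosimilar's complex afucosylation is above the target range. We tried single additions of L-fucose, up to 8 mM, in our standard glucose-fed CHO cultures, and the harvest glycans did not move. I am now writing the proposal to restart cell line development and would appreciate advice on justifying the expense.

Adding fucose over a full glucose feed is the usual test, but it can miss a real effect, so it cannot yet justify recloning. Budget one more run first. At every sugar feed, exchange 8, 17, 33 or 67% of the glucose mass for fucose, keeping glucose-only controls and watching for glucose depletion. If a fraction meets your target at acceptable titer, confirm the lowest such fraction in bioreactors, and you may keep your clone. Reports conflict, and ratio has not been separated from dose and timing, so also compare the same fucose schedule with normal glucose.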